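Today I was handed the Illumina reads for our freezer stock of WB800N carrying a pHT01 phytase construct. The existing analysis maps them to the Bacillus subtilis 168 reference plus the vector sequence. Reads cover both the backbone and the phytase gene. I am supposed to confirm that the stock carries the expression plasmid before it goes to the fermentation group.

Coverage cannot tell me where this DNA resides. Unlike 168, WB800 and WB800N harbor an integrated pBR322 derivative comprising bla, the ColE1 origin, much of tetA, and cat (split by neo in WB800N). The host alone yields backbone reads and PCR bands, and our vector could have recombined there, leaving resistant cells without free plasmid.

I will assemble de novo and inspect chromosome-vector junctions. I will also miniprep lysozyme-treated stock and untransformed cells, requiring uncut plasmid and the original construct's entire digest pattern from the stock only. If that fails, I will rebuild in remnant-free KO7.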